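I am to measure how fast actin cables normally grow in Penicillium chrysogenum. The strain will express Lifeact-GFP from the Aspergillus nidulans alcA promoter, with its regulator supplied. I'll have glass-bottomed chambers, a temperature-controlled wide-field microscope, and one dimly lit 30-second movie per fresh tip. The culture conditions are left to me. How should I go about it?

Light damage is the obvious worry, but one brief, dim exposure per tip makes it unlikely. What concerns me more is that the probe will have been binding its target for hours beforehand. An abundant sensor can reset the process it reports, leaving no untouched baseline. In the mouse dentate gyrus, heavy expression of a slow calcium indicator makes the very neurons under observation more excitable.

My sensor is Lifeact, which can stabilise filaments, so I might report sluggish cables as a trait of this species.

In A. nidulans, even the usual moderate setting for alcA, glycerol, slows cables about sixfold. There, 2% threonine with 0.01% glucose expresses less Lifeact and brings back most of the speed. I can't assume that transfers, so I'll compare 2% glycerol with 2% threonine containing several glucose levels around 0.01%, recording brightness and elongation at five frames per second. Faster cables in dimmer cells would implicate the probe. I'll use the lowest expression that I can track, and call the rate provisional if it is still rising there.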